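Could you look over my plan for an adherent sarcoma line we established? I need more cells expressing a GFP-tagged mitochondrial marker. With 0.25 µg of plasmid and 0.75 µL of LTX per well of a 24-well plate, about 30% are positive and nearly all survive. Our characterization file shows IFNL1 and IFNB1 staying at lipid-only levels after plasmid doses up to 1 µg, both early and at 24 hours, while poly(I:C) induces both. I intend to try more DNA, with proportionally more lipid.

Your plan is reasonable. I would advise the opposite direction if the cells took up plasmid readily and answered with interferon. Such cells can express better on roughly a tenth of the standard DNA, with lipid held steady. Yours show no induction across the intended range, and poly(I:C) confirms that your assay can detect a response. Ordinary optimization is therefore appropriate.

1. Plate the cells so that they are about three-quarters confluent on the day.
2. Compare 0.25, 0.5, 0.75 and 1 µg of plasmid at your current 3 µL of LTX per µg, using three wells per condition. Include untransfected cells and a control with only the highest lipid volume.
3. Count surviving cells and measure GFP after one and two days. Check the mitochondria under the microscope too, because heavy overexpression can mislocalize a marker.
4. At the best dose, compare 2, 3 and 4 µL of lipid per µg.
5. Use whichever combination yields the most healthy, correctly labelled cells.

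If toxicity appears before efficiency improves, try another reagent or electroporation.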